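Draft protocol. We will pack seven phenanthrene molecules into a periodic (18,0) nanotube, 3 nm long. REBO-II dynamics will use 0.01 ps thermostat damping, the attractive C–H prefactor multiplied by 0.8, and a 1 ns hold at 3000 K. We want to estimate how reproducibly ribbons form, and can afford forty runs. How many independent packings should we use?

Comments. Every replicate inherits a single aggressive setting, with no gentler one alongside. Where yield rises and then falls with drive, replication can precisely measure the wrong side of the peak. Protein capture assays have this difficulty: too much DNA-bound bait can recover less partner, possibly because detached bait competes for it.

Your excess lies in the prefactor, which reduces the C–H bond from 4.53 to about 3.2 eV. Too little hydrogen will stay to cap the edges, favouring cages and inner tubes. Forty packings could agree, and misleadingly suggest that phenanthrene seldom forms ribbons.

Locate the narrow ribbon window, around 3.7–4.0 eV, before spending runs on replication.

1. Undo the prefactor change. Set the attractive C–H exponent β to 1.54 Å⁻¹ in place of 1.4344, for about 3.8 eV.
2. Spend eight runs covering 1.50–1.57 at 0.01 spacing, retaining all hydrogen atoms.
3. Choose β by high hexagon count, a mean out-of-plane distance of about 0.6–0.8 Å, and 0.26–0.31 bound hydrogens per guest carbon.
4. Repeat the scan with a second packing, since sensitivity to packing is unknown.
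5. Give the remaining twenty-four runs to fresh packings at the chosen β.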